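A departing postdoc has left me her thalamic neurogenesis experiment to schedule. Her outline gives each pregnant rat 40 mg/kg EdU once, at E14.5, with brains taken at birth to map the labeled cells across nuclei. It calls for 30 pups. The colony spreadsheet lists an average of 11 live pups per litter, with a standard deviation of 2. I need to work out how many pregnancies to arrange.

The number of pups born after an EdU injection depends partly on the dose. Cells that incorporate it can be damaged as they keep dividing, and above about 25 mg/kg one injection can reduce the litter. The spreadsheet describes unexposed pregnancies, so it may promise more than 40 mg/kg will deliver.

Before adding rats, then, I will cut the dose to 25 mg/kg. That should leave litters close to normal, and click detection is sensitive enough to show neurons even at 10 mg/kg.

Now I can take the retained fraction as about one, giving a treated mean m of 11. For roughly 95% assurance, n dams must satisfy n × m − 1.645 × s × √n ≥ 30, where s is 2. Three give about 27 and four give about 37, so I need four pregnancies.

The evidence for the cutoff is thin. I will run two dams first and compare their live births with the spreadsheet. If numbers look low while labeling is strong, I will lower the dose toward 10 mg/kg.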